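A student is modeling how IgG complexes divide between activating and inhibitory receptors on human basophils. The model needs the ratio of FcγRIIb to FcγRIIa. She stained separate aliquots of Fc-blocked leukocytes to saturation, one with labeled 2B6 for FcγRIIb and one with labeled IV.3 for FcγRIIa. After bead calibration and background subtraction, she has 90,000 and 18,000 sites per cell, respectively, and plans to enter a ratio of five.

**1. Why might five be too low?**

Saturating IV.3 can bind FcγRIIb too, so her denominator is roughly IIa + f × IIb, where f is the fraction of IIb bound. If f were 0.1, IIa would be 9,000 and the ratio ten. Her model would overstate activating receptor engagement. Fc block does not remove this binding, and diluting IV.3 would miss genuine sites.

**2. How should she obtain the inputs?**

She must remeasure, because f is unknown. Every FcγRIIa tube gets Fc block, then 10 µg/mL unlabeled 2B6 N297Q for about 15 minutes on ice with azide. Without washing, she adds saturating IV.3 for about 20 minutes, washes cold and calibrates as before. The FcγRIIb tubes get no unlabeled 2B6. Both results are antibody-binding sites, which may undercount receptors up to twofold.

**3. How can she tell that it worked?**

Evidence across labs is mixed, so she should compare blocked and unblocked aliquots. IV.3 staining of B cells should fall almost to background while monocytes hold steady. Persistent B-cell staining calls for more 2B6.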